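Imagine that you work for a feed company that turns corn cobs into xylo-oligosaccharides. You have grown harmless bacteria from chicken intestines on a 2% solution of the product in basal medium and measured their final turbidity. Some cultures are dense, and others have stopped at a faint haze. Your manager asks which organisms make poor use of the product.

Each turbidity value comes from an organism meeting one particular dose. Too little sugar limits growth, but plenty can also depress it, sometimes costing close to half the attainable biomass. We have little evidence on how widely that happens, so check your hazy cultures. Set up a ladder of concentrations from 0.2% to 2%, with everything else equal, and follow growth for three days. Judge each organism by its highest repeatable final density. Do this before you blame acid, because a simple acid ceiling cannot explain getting more cells from less sugar.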